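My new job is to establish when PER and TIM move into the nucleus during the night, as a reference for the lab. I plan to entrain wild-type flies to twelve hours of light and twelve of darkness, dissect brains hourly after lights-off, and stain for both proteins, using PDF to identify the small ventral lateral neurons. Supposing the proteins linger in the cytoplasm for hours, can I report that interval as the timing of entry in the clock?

A long wait would give me pause in transfected S2 cells. There, added importin α1 can shorten the lag, although extra importin α1 does not alter period in flies, so I would test the culture with and without it. But these are pacemaker neurons in wild-type brains, using their own proteins and import machinery. Nothing is standing in for the clock cells. I'll collect the dark samples under dim red light, score coded images, and report the observed lag as the timing of nuclear entry in these neurons.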